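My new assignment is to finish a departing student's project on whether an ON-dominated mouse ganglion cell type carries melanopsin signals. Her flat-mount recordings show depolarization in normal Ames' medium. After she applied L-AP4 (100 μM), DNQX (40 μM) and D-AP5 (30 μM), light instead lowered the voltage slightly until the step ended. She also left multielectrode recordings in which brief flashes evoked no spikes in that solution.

Most people would first cite the silent array as proof of blockade and attribute whatever remains to melanopsin. But population spikes can miss a modest hyperpolarization, and melanopsin should depolarize the cell. I suspect L-AP4 uncovered OFF input that 40 μM DNQX failed to finish off. That can hold voltage down throughout a step and cause bursting when darkness returns.

My priority is adding ACET, the GluK1 kainate blocker, at 1 μM, which should mostly erase such a response. I will record untreated, after L-AP4, after D-AP5 and DNQX join it, and after ACET. Each round gets 15-second steps at 11 to 13.5 log photons/cm²/s. I will compare the trace's lower envelope in the final five seconds with baseline and look separately for offset bursts.

Experience elsewhere is mixed, so I must test this explanation here, including time-matched cells that never receive ACET. If a gradual depolarization survives, appearing around 12 log units and strengthening above that, I will pursue melanopsin staining and tracer coupling.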